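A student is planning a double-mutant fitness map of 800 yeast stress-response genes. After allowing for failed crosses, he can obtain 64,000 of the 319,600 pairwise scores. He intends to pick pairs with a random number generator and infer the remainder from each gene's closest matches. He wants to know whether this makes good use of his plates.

A quick approval would wrongly assume that evenly spread measurements make genes easy to compare.

**1. How much evidence would support each comparison?**

Two genes can be compared only on partners tested with both. With N = 800 and coverage f = 0.2, scattering supplies about Nf² = 32, although each gene has about 160 scores. Giving every gene equally many crosses does not raise that average.

**2. What should he do instead?**

With half or more unmeasured, he should favor a random panel crossed against every gene, including fellow members. Reserving 1,500 random outside pairs, he takes the largest m satisfying m(800 − m) + m(m − 1)/2 ≤ 62,500. That gives 82 partners common to all genes, which probably makes their closest matches more trustworthy.

**3. How can he tell whether it works?**

Findings are mixed across labs, so he should first mask a comparable dense map repeatedly under both designs at 20% coverage, if one exists. After screening, he should correlate predictions with the reserved scores, keeping these out of all similarity and feature calculations.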